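A questionnaire is supposed to tell us whether someone feels that a rubber hand, brushed alongside their visible real one, belongs to them. Substitute a wrong-sided hand and ownership weakens, but the feeling of touch on both stays strong. Average those answers and you may miss the effect. Anything steady, folded into a score, muffles the part that moves.

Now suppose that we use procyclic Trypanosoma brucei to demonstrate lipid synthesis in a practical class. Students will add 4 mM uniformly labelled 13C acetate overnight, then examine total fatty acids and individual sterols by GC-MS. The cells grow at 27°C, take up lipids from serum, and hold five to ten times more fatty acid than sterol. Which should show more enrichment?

Enrichment is also an average, taken over labelled and unlabelled molecules, so the more bystanders you include, the less it shifts. Newly made fatty acid is our ownership answer, and the stock already there or borrowed from serum is our touch answer. If you bet on the bigger pool, remember that scavenging can fill it. Your students may well report that these cells make no fatty acids.

Expect enriched endogenous sterols, and fatty acids indistinguishable from background. As it happens, roughly equal amounts of acetate enter both, and dilution probably accounts for much of the contrast. Have the class write "below detection". Then reveal the synthesis with a 16-hour culture containing 10 µCi of [1-14C]acetate in 5 ml, at 4 mM acetate. Transesterify the lipids, separate them on a thin-layer plate, and count both bands.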